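PET cell tracking is meant to show where injected cells settle. Its radioactive metal tag, however, leaks from cells that die, circulates and accumulates in bone. The scan consequently exaggerates how many cells have reached the skeleton.

Root reporters are meant to show where a gene is active. Some mCherry can travel into adjacent cells, giving a halo that resembles weak expression. Both methods overreach because the label remains detectable after leaving home.

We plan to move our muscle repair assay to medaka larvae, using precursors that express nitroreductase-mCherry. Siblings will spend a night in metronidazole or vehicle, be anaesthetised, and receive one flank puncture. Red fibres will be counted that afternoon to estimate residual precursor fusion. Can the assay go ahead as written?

Ablated precursors could shed label as the injected cells do, with punctured fibres receiving it like neighbouring root cells. Residual fusion would then be overestimated. In zebrafish, this combination can temporarily redden existing fibres without any fusion, probably through mCherry uptake. Medaka may behave likewise, so check before trusting an afternoon count.

1. Include wounded and unwounded myotomes in both treatment groups.
2. Image them before puncture, hours afterwards and daily for at least three days.
3. Look for rapid, fading label restricted to wounds in ablated larvae, which would suggest uptake.
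4. Exclude these fibres and any previously red ones. Count only lasting new label, taking the repair window from vehicle medaka.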